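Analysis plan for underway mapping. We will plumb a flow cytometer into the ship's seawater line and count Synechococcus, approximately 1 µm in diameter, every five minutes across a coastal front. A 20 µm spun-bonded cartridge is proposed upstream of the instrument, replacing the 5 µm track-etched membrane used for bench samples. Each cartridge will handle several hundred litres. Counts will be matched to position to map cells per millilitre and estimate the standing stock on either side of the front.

Every counted cell must first cross a 20 µm cartridge, a grade that loses a third to a half of cultured Synechococcus, even when pleated. If the fibres retain cells internally, the rating would be a poor guide to passage. We will substitute 35 µm pleated polypropylene, which can approach the membrane's nearly complete recovery. Since wild populations and long runs might alter that, we will compare input and output counts three times, using real seawater at full volume and operating flow. Mapping will begin when recovery through the complete line matches the membrane reference.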